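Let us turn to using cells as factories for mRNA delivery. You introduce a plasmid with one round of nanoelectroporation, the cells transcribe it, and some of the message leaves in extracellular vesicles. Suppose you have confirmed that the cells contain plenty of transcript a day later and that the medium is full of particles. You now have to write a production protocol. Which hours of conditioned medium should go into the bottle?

Start collecting immediately, and choose the endpoint by measuring both vesicle mRNA and particle release. You might expect packaging to delay the best harvest until the next day. Yet vesicle mRNA can crest with cellular mRNA, around hour 8, ahead of peak release around hour 12. It then falls while the cells are still expressing and secreting strongly. Start late and you lose the richest vesicles. Finish late and you dilute them.

So change the medium every four hours for 32 hours, alongside untreated and buffer-porated controls. Purify small vesicles from each collection by size exclusion. Count particles, N, and measure transcript copies, M, in DNase-treated RNA against a synthetic mRNA curve, including controls without reverse transcriptase. The running sum ΣM is your yield, and ΣM/ΣN is your loading. Stop once particles keep accumulating but copies barely do, then verify full-length message and protein production in recipient cells.

The first 16 hours are a sensible first guess. That guess rests on one cell type and device, so measure your own system.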